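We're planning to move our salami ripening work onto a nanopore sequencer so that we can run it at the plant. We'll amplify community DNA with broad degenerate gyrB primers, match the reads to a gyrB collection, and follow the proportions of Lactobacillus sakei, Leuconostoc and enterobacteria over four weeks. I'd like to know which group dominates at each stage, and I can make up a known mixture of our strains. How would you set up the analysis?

Put parE in your reference collection alongside gyrB, and assign reads to both. Such primers also amplify parE from Firmicutes, whichever sequencer follows. Dropping it could cost Leuconostoc most of its reads, L. sakei fewer and enterobacteria none, changing the apparent winner.

Add each species' two counts without halving, and divide by the sample's total for both genes. Whether that gets you closer to the truth needs checking, so analyse your known mixture with and without parE. Distrust any species still severalfold off, and use the sums unless they match the mixture less well.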